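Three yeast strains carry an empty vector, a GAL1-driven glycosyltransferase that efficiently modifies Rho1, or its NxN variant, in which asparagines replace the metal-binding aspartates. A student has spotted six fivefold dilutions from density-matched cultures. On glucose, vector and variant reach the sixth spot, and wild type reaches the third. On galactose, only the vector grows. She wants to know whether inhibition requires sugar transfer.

Suppose growth falls once abundance times specific activity exceeds a threshold T. Let abundance be L on glucose, where GAL1 leaks, and H on galactose. Let wild-type activity be a, with the variant retaining fraction f.

Glucose separates them when fLa < T < La. Galactose stops both when fHa greatly exceeds T, so equal inhibition there cannot establish independence from catalysis.

Therefore, score glucose as low expression. Her three-step gap, roughly 5³ = 125-fold, supports catalytic dependence, provided independent transformants agree and the variant is expressed. Residual activity is assumed here, so measure f in vitro.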